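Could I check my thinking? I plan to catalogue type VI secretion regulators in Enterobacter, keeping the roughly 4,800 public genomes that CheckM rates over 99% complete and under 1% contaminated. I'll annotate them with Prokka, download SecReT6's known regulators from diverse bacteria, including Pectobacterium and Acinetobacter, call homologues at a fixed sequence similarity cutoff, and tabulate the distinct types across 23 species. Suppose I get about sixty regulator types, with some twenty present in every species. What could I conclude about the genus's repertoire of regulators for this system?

Let's follow what earns a protein a place in our table. It resembles something that regulates type VI secretion in another bacterium. Nowhere do we ask whether it controls that system in Enterobacter.

That gap would be small if these were all dedicated regulators, but many are global ones, such as H-NS, Fur, RpoN and common two-component systems. Enterobacter keeps them for other jobs, and their targets can change through a few promoter mutations while the proteins barely change. We would expect to find them even in strains with no secretion cluster, so they could explain most of our universal twenty.

The fixed cutoff also shapes the count. It favours references from close relatives such as Pectobacterium over Acinetobacter, can admit paralogues from large families, and cannot find regulators absent from the database. Good genome quality fixes none of this.

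So we can conclude that the genus carries homologues of about sixty known regulator types, with twenty widely conserved. We cannot call those its regulatory repertoire or a conserved regulatory core. Let's compare genomes with and without clusters, prioritise candidates lying within or tracking those clusters, and inspect promoters for binding sites. Establishing regulation then needs expression or binding evidence in Enterobacter itself.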